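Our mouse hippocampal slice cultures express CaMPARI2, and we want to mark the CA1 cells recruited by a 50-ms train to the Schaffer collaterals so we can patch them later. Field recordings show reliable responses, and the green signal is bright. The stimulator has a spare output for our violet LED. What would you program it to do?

Red signal forms when violet light reaches calcium-bound CaMPARI2 in its convertible state, and that state seems to lag a brief burst. Flashing straight after the train may therefore mark cells faintly and unreliably. Program a 250-ms, 405-nm pulse beginning 500-750 ms after train onset, and accumulate conversion over repeated trains. Those numbers derive from fish, and reports vary, so try 250, 500, 750 and 1,000 ms in separate slices. Keep the onset that most strongly and dependably raises CA1 red/green above control slices whose pulses end as stimulation starts.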